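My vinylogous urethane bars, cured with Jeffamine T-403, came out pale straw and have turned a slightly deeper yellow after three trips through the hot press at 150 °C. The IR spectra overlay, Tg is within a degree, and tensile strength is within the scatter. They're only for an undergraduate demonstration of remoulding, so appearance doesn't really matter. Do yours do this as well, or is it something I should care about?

That's normal for these materials, and nothing you need to care about. Amine-cured networks commonly yellow when heated in air, most likely from trace oxidation, and it takes very little to give visible colour. With IR, Tg and strength all unchanged, your bars are remoulding as they should.

Carry on at 150 °C, and just avoid leaving them in the hot press longer than they need. I'd only make a fresh batch if they turn brittle or tacky, or the pieces stop welding. Keep one unpressed bar to pass round, so the students can see how little has changed.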